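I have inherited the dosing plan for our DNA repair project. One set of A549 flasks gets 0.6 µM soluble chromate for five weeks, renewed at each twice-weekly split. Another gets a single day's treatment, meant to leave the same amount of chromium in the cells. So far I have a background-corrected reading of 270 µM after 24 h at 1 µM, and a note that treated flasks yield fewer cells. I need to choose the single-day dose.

I should measure the long-term flasks first and fit the short treatment to them. Slower growth tempts me to predict a buildup, yet passaged A549 cells can level off around a third of their day-one burden despite fresh chromate.

That figure has narrow support, so I will check for a plateau at days 7 and 14. My estimate will be 1 µM × the background-corrected plateau / 270 µM, probably near 0.2 µM. I will try doses on either side, harvest at matching density and read the final dose off that curve.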